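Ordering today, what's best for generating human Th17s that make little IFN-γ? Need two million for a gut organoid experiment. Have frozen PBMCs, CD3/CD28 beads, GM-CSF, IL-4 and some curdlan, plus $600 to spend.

I'd sort existing memory Th17 cells from your PBMCs and expand them with your beads. Naive human cells polarize poorly, and excluding CXCR3+ cells removes most IFN-γ producers upfront.

Order small vials of antibodies against CD4, CD25, CCR6 and CXCR3, plus IL-2. That will take most of your $600, so check sorting fees and borrow what you can, including a viability dye. Put anything left toward TGF-β1.

Rest 50 to 100 million thawed PBMCs overnight to help chemokine receptors recover, then sort live CD4+ CCR6+ CXCR3-negative lymphocytes, excluding CD25-bright Tregs. Aim for 300,000 or more. Plate 50,000 per round-bottom well with beads at 1:1, 20 U/mL IL-2 and, optionally, 1 ng/mL TGF-β1. Feed or split every two to three days, and you should reach two million in 10 to 14 days. Only some will make IL-17, so check IL-17 and IFN-γ around day ten.

Without a sorter, buy a magnetic naive CD4 kit instead. Make moDCs from adherent monocytes with your GM-CSF and IL-4, give them 10 to 50 µg/mL curdlan for 48 hours, wash, and add T cells with a CD3 stimulus. The DCs take many hours to start activating TGF-β, so adding T cells too early favors IFN-γ co-production. Expect fewer IL-17 producers than with sorting.

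Remove the beads and wash before adding cells to organoids, since leftover TGF-β inhibits epithelial growth.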